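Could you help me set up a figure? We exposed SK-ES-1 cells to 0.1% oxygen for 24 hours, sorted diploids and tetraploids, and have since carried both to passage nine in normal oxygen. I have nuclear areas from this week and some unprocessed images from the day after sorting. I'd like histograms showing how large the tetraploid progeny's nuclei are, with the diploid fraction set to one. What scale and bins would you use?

Change the denominator before choosing bins. Diploids sorted after severe hypoxia can acquire enlarged nuclei during expansion, whereas never-hypoxic diploids hold their size. By passage nine, your fractions may overlap heavily, so setting the exposed diploids to one could conceal most of the enlargement.

1. Sort both fractions from unexposed cells, using a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M. Measure them after sorting and every few passages through nine to confirm that the diploids stay stable. Unexposed parental cells can serve meanwhile.
2. Plot every fraction as log2(area / median area of passage-matched, unexposed diploids).
3. Choose shared bins from the pooled values, allowing for large nuclei in both exposed fractions. Report median ratios and proportions above the reference's 95th percentile.
4. Process those early images. If the fractions now overlap, the images can show which one moved.
5. Check present ploidy by DNA cytometry.

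Evidence for the drift is limited to one line. Review your sort purity and repeat the sort, since contaminating tetraploids could produce the same appearance.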